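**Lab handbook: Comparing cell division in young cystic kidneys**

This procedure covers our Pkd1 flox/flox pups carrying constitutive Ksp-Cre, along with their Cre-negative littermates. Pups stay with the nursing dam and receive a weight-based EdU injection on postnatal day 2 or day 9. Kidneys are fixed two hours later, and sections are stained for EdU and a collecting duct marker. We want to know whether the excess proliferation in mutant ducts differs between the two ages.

The driver here is constitutive Ksp-Cre, which starts deleting in the embryonic kidney without any drug. With CreERT2 and tamoxifen delivered through milk, a day 9 injection can give far less measured deletion than a day 2 injection, and each induction day needs calibrating. Our injection only labels DNA synthesis, so the standard comparison applies.

1. Confirm Cre and floxed status by routine genotyping, because genotype determines which pups are mutants.
2. Sample several litters per age, with controls from each, because littermates share maternal and growth effects.
3. Code the slides and choose fields systematically, so that striking cysts do not attract extra counting.
4. Divide EdU-positive collecting duct nuclei by all collecting duct nuclei. Using the marker keeps the cell type consistent as the kidney matures.
5. Calculate one value per pup, because fields from one animal are not independent.
6. Fit genotype, age and their interaction, with litter as a random effect. Normal proliferation changes with age, so the interaction is what tests whether the mutant excess changes too.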